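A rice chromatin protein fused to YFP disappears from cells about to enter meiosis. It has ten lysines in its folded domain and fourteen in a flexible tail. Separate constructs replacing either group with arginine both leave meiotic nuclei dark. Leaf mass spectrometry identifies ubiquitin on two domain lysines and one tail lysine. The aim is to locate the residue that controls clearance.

Begin with what darkness measures. In a simple model, protein is made at rate s and removed with background rate constant b, giving a starting level of s/b. If synthesis stops as programmed removal begins with rate constant p, then:

Remaining protein = (s/b) × exp[−(b + p)t].

Replacing the controlling lysine lowers p. Replacing nine neighbors too might raise b, reducing the starting amount and speeding its loss. Nuclei can therefore go dark even when p is zero, so darkness cannot exclude the domain. This mechanism is plausible but unproven, and the frequency of such masking is unknown.

The design follows from needing to lower p while sparing b.

1. Most importantly, minimize substitutions. Mutate the three leaf sites individually and together.
2. Compare abundance with wild type before clearance. Dimness weakens a negative result, although normal brightness does not exclude masking.
3. Score the fraction of stage-matched cells retaining YFP in each independent line. Express the constructs inducibly, because stabilized variants can abort gametophytes.
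4. If the triple persists, compare the suspected site alone with the remaining pair. Persistence with only the former localizes control, though proving ubiquitin attachment in these cells requires biochemistry.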